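Crystal violet is meant to tell you how much bacterial film coats a vial. You stain the film, dissolve the dye in ethanol and measure the colour. But a treated film may surrender less of its dye, and its extra staining never reaches your instrument.

Or take purifying the protein BAFF bound to a soluble receptor. The complex precipitates on ice, and nobody knows why, so the liquid from a cold spin contains hardly any. The chemistry differs, but each procedure abandons target in a place nobody examines.

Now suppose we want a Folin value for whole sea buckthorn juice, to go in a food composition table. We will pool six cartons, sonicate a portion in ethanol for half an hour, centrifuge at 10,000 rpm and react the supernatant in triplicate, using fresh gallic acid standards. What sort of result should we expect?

Expect a low one, however closely the triplicates agree. Our supernatant corresponds to the ethanol drawn from the vial, and our pellet, like the BAFF pellet, probably contains something we came for. Analogy can't give the amount, but for this juice allow for a shortfall of a fifth to a third or so. The table would understate the juice's response.

Filtering at the same stage does similar damage, so change when you clarify. Mix the extract well, take a cloudy aliquot and run the whole reaction on it. Only then pass it through 0.22 μm Nylon 66 and read promptly at 760 nm, with standards and blanks taken through identical steps.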